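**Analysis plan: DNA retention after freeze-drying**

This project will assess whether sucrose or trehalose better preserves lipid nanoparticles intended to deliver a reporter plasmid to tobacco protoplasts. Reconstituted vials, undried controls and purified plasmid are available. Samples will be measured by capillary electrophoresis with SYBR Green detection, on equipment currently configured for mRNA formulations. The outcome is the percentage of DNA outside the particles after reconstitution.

**Separation.** We will suppress electroosmotic flow with a dynamic neutral coating and operate at −10 kV with 0.6 psi forward pressure. The positive-polarity mRNA configuration is unsuitable because escaped plasmid would coincide with stained particles, concealing leakage. Runs will use a 50 µm, 40 cm capillary containing 25 mM Tris, pH 8.0, and 1:10,000 dye. Escaped DNA is expected to precede the particles clearly.

**Identity.** The leading peak will be accepted only if it increases proportionally with added plasmid and gains signal after disruption. Disruption will take ten minutes at room temperature before staining, at a propanol concentration between 10% and 50% where release levels off.

**Calculation.** Intact and disrupted aliquots will supply free and total concentrations, respectively, using matrix-matched standards and dilution corrections. The outcome for each vial will be 100 × free / total. Relative peak areas would inflate it because enclosed DNA fluoresces weakly.

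**Limitations.** The assay has little validation, so we will establish recovery, linearity and detection limits in each sugar. External DNA–lipid complexes may count as free.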